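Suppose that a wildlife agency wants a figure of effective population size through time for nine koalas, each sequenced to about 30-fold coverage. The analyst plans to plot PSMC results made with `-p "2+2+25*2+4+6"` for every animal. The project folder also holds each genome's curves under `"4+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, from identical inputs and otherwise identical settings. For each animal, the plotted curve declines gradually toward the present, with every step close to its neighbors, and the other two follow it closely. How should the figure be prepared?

Prepare the figure as planned. A shared split pattern causes trouble when it is adopted without seeing the unsplit result. In koalas, dividing the first time interval clears a recent single-interval spike from some genomes and gives one to others that had none. Here, however, the unsplit curve and both split curves are already in hand for every animal, and they agree without spikes. The default would serve equally well, and the planned curves show the same history.

First, take the final iteration from each animal's chosen output file. It contains the scaled mutation parameter θ₀ and, for each interval k, a scaled start time tₖ and a relative population size λₖ.

Second, choose a mutation rate μ per site per generation and a generation time g in years. Use the same values for all nine animals, and record their sources.

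Third, calculate each genome's baseline size as N₀ = θ₀/(4μs), where s is the bin size used to prepare the input, normally 100 bases. The effective population size in interval k is then N₀λₖ, and the interval begins 2N₀tₖg years before the present. The script `psmc_plot.pl` performs this conversion when given the mutation rate with `-u` and the generation time with `-g`.

Fourth, draw the nine step curves on common axes, with time on a logarithmic scale and a label for each animal. Since all nine share one pattern, they can be presented side by side as they are.

Finally, write the caption and methods. State the pattern, the other PSMC settings, the reference assembly, the mutation rate and the generation time, and mention that the existing runs under the other two patterns agree. Send the agency the figure, and describe it as showing a gradual decline in estimated effective population size toward the present.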